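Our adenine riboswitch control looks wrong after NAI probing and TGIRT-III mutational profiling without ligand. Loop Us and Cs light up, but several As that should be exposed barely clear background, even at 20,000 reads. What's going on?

My best bet is the assay. With NAI and TGIRT-III, adenine can show the smallest rise in mutation rate, although it responds strongly in other SHAPE protocols. The enzyme may stop at A adducts or copy them correctly, or the As may be modified less, and mutation rates alone can't tell you which. Your bright Us and Cs show that the NAI is active, and 20,000 reads is ample.

The next possibility is that those As really are constrained. The ligand-free aptamer is already substantially folded in magnesium, its two hairpin loops can dock, and several loop and junction As stack or make noncanonical pairs. SHAPE reports backbone flexibility, so these can be quiet despite looking unpaired in a diagram.

Analysis can also hide signal, and is free to check first. Plot raw treated and untreated mutation rates by base. Weak signal across all exposed As points to the assay. Look for high background at the missing As, and make sure deletions are counted, since some DMS pipelines discard them. Deletions within runs of As are ambiguous and may be dropped or assigned to a neighbor, so try ShapeMapper 2 and inspect those alignments.

The most useful experiment is to split one modified sample between your current protocol and SuperScript II. For the latter, use 50 mM Tris pH 8.0, 75 mM KCl, 10 mM DTT, 0.5 mM dNTPs and 6 mM freshly added MnCl₂ for three hours at 42 °C. Give each enzyme a DMSO control and RNA modified under denaturing conditions.

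If the As appear only with SuperScript II, the readout is responsible and I would switch enzymes. If they stay weak with both even in denatured RNA, suspect the modification step. If both enzymes detect them only after denaturation, they are structurally protected and your control is fine. Probing without magnesium should then release the tertiary contacts.

If you must keep TGIRT-III, use DMS to cover A and C. Until this is settled, treat the As as missing data when folding, since falsely low values will push them into base pairs. If unpaired As still score above paired ones overall, try normalizing each base separately, and keep that only if it improves agreement with the known structure.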